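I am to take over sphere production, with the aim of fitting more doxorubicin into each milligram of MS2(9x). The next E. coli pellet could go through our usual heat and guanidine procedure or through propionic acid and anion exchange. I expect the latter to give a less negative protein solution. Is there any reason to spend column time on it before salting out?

There is, since that unpromising solution yields spheres with about double the negative charge and some 70% more doxorubicin. Packing is probably responsible, although carried-over nucleic acid could be, so I need a dye test on the stock. If it is positive, I'll try nuclease and clear the fragments. A new batch also needs its own loading figure, which I'll get by dividing the drug lost from water overnight by the mass of finished spheres. I'll book the column and send this pellet down the acid route.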